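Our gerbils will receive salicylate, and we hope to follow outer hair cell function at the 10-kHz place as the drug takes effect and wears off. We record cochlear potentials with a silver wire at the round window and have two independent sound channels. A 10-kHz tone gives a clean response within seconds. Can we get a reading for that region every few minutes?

Possibly, but make 10 kHz the tone that suppresses those cells, and record at about 4.8 kHz.

Alternate a 4.8-kHz probe at 30 dB SPL with the same probe plus 10 kHz at 55 dB SPL, using separate speakers. Subtract the paired response from the solo response at 4.8 kHz, keeping amplitude and phase. What remains comes mainly from around the 10-kHz place.

It is tempting to put both tones near 10 kHz. However, cells under the probe's traveling-wave peak respond at very different phases, so little of their current survives summation at your wire. A lower probe drives those same cells almost in step.

Chinchilla rules of thumb put the remainder about 8 dB below the solo response for octave spacing and 18 dB below for close spacing. Matching single-tone quality then takes roughly 13 or 125 times the averages per condition, which could decide whether you resolve recovery.

These figures are unverified for gerbils and salicylate. Before dosing, time both arrangements, requiring 6 dB of clearance above noise and repeats within about 5 dB.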